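Can identical treatment be unfair? Neuroscientists look for a doughnut-shaped pattern in the activity of the brain's grid cells. Keeping the busiest moments favours real recordings, while sampling randomly favours simulations without rhythms, probably because bursts mean signal in one and noise in the other.

Plant scientists rank wall-digesting enzymes by how well they soften leaves. Inject them all in one neutral buffer, and a powerful acid-loving enzyme looks almost dead. In both fields, the common setting sits nearer one contestant's best, and helps choose the winner.

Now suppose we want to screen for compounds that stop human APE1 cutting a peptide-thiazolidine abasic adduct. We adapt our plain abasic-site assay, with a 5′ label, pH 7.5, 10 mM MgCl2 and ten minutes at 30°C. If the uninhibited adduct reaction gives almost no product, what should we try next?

Again, two unlike things share settings that suit one. Our buffer corresponds to the sampling rule, and the adduct to the acid-loving enzyme, so we risk dropping a workable screen.

The analogies can't tell us which ingredient to change. It happens to be chiefly magnesium, for reasons unknown. Even micromolar enzyme barely helps in the original buffer. Move to pH 6.8 with 0.1 mM MgCl2, where about 20 nM APE1 saturates the reaction, and sample over 40 minutes, expecting a half-life near 17. Before screening, use a 3′ label to verify that the cut fragment still bears the peptide.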